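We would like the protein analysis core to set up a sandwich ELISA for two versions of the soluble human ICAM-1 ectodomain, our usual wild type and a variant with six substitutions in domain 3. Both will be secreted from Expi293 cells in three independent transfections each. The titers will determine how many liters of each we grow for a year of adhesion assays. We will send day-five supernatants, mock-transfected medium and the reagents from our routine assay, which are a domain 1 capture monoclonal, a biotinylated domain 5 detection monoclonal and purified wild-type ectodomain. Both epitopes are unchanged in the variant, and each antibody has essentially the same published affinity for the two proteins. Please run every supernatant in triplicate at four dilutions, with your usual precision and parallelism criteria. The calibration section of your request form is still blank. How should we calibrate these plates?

Your purified wild type is the natural standard for the wild-type supernatants. Using it for the variant as well means expecting a nanogram of either protein to give the same signal, so I need to consider how far your information supports that.

The substitutions lie outside both epitopes and the affinities match, which makes me unconcerned about a lost binding site. Mock medium will reveal background from the Expi293 cultures, and three transfections will show how much expression varies between runs.

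However, those affinities describe each antibody binding separately. In our wells, the protein must be held by domain 1 while presenting domain 5 to a second antibody and then to streptavidin. Domain 3 lies between them, and six substitutions could alter the shape, glycosylation or self-association of the molecule enough to change the signal per captured protein. Your routine assay has established this pair for wild type, but nothing you mention tests the complete sandwich on the variant.

I would like to rely on parallelism to catch a difference, but it cannot catch a constant one. If the variant behaves like half as much wild type at every dilution, the curves will be parallel, the triplicates will agree and every titer will be half the true value. You would read that as poor secretion and grow twice the volume you need. I think similar responses are more likely than not, but I am not sure enough to size a year of production on it, especially when a small purification would settle the matter.

I will therefore enter a separate standard curve for each protein, both diluted in mock medium matched to the samples. Please purify a small amount of variant and send it with the wild type. We will assign both stocks their concentrations by absorbance at 280 nm, using each sequence's own extinction coefficient, after confirming on a gel that they are pure enough for that measurement. Each supernatant will then be read against its own protein. If the two curves coincide, you can use wild type alone for later batches.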